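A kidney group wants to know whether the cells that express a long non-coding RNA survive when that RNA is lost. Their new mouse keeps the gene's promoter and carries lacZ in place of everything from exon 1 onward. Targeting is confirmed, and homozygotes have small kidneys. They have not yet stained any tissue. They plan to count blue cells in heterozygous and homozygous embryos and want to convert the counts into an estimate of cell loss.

A cell turns blue only if it is present and its reporter works. After background subtraction, the count is therefore B = N × p, where N is the number of cells of interest and p is the fraction that stain. A ratio of counts measures cell loss only if p is well above zero and similar between genotypes, despite their different lacZ copy numbers.

Small kidneys say nothing about p, and keeping the promoter does not guarantee it. At Hotair, near-complete replacement from exon 1 gives the phenotype without reporting, while an exon 2 allele reports faithfully. That evidence covers one locus, and exon 1 reporters commonly work, so this allele is simply unvalidated.

To check it, stain about five heterozygotes near embryonic day 12.5 for up to 24 hours, with wild-type littermates and a proven lacZ line. Compare with the RNA in stage-matched wild types. Matching patterns support counting. Blank heterozygotes, with RNA present and a stained control, call for an exon 2 reporter or an independent cell marker. If the RNA is absent too, try other ages.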